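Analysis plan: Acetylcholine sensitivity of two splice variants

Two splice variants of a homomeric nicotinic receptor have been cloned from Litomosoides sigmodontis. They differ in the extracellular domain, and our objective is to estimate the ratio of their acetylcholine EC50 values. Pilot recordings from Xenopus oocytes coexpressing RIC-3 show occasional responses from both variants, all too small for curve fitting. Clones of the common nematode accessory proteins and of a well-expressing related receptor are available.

The usual shortcut is to boost expression with every available helper, but pooling can erase the current that one helper would provide, leaving nothing to fit. We will therefore settle the mix first.

Each variant will receive RIC-3 alone or with one of NRA-2, NRA-4 and EMC-6, at 12.5 ng per cRNA in 50 nL. The related receptor will control for oocyte quality. We will apply 100 µM acetylcholine to 12 to 15 oocytes per group, making same-day comparisons until at least day three. Because the ranking of helpers is uncertain, the leader must hold up in another batch. Additional proteins will enter singly, and any combination, including NRA-2 with NRA-4, must surpass the best single addition.

Using one mix for both variants, we will fit the Hill equation to each oocyte's responses and compare log EC50 values. If currents remain inadequate, both variants will receive the relative's large intracellular loop and be screened again. We will then compare the reciprocal chimera with that relative and label the ratio approximate.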